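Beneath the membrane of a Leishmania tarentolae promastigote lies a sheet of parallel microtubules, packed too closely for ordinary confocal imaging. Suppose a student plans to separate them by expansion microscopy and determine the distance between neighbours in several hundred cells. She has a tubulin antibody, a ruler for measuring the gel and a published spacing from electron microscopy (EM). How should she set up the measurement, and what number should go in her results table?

Find the period in the expanded images themselves, searching broadly before placing any limits on it. The tempting shortcut is to multiply the EM spacing by the gel factor and look only near the product, but a structure need not follow its gel. In procyclic Trypanosoma brucei prepared by formaldehyde/acrylamide ultrastructure expansion, lateral corset spacing near the coverslip is about a quarter wider than that product, even though cell length and axoneme diameter scale as expected. A narrow search can miss such a period altogether. For Leishmania, assume neither agreement with the gel nor the same excess.

The procedure is as follows.

1. Measure the gel factor, which is the expanded size of the gel divided by its original size.
2. Collect confocal stacks, beginning with pixels of 50–100 nm and z-steps of 100 nm.
3. Choose about ten patches where the microtubule sheet lies parallel to the image plane, and make an average projection of each.
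4. Take the Fourier transform of each projection. Examine the entire spectrum and select the strongest band of periodic signal.
5. Calculate the period as the reciprocal of that band's spatial frequency. A band at 4 cycles per micrometre, for example, corresponds to 250 nm.
6. Inverse-transform the band and, separately, everything outside it. The right band reproduces most of the microtubule pattern, while the remainder does not.
7. Set the window for automated analysis around the band you have found.

The result is a distance in the expanded specimen. Turning it into a native distance requires an independent reference for the microtubule sheet itself, and a correctly scaled cell body does not provide one. The student should therefore run her several hundred cells with the window from step 7 and tabulate the spacing in expanded nanometres, with the gel factor in the next column.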